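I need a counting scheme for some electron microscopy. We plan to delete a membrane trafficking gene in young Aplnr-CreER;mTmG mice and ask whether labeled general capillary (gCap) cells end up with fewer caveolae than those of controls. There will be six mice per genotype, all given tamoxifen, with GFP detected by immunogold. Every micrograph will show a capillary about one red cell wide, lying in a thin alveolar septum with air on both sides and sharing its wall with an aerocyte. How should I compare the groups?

Ordinary morphometry will answer this. Aplnr-CreER does label a small arterial and venous minority in mouse lung, and that matters when a pooled lysate or a whole-lung phenotype is credited to gCap cells. In your design, each measurement comes from a visible alveolar capillary, so arteries, veins and their smallest branches contribute nothing. Aerocytes are essentially unlabeled, which makes the gold-labeled cells in those walls the gCap cells you want.

1. Fix and process both genotypes alike, and code the grids so that the person counting is blind to genotype.
2. Photograph your capillaries by systematic random sampling at one magnification.
3. In each labeled profile, count the caveolae open to the surface and measure the length of plasma membrane.
4. For each mouse, divide total caveolae by total membrane length.
5. Compare the six knockout values with the six control values, giving the difference and its confidence interval.

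Go ahead with the design as it stands, and report the result as caveolar density in labeled gCap cells.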